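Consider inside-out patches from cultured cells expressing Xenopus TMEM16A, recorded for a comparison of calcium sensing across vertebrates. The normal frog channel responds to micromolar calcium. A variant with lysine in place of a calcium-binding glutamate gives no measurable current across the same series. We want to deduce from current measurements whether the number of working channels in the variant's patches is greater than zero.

The customary test, raising calcium, confuses missing channels with insensitive ones. For N channels with unitary current i and maximal open probability P, concentration c gives I = NiP/[1 + (EC50/c)^h], where h is the Hill coefficient. Current vanishes when either N is zero or the mutant's EC50 far exceeds c. Wildtype potency never enters the equation.

Therefore, choose the ion whose EC50 the mutation disturbs least. In mouse TMEM16A this is cadmium, despite its thousandfold lower wildtype potency. Screen ions to confirm that for the frog channel, then finish recordings with 10 mM chelator-free cadmium. A reversible response above background implies N > 0.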